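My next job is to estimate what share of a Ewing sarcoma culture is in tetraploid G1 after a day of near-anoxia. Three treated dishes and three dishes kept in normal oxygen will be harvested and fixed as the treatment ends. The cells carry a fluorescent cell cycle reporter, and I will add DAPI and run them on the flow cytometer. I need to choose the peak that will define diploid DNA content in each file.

The customary choice is each sample's own diploid G1 peak, and the weakness of relying on exposed diploids is that they can change with further growth. In SK-ES-1, diploids sorted after severe hypoxia have normal nuclei initially and enlarged ones after 6–10 passages in ordinary oxygen, while never-hypoxic diploids hold steady. If I were expanding sorted fractions, I would need an unexposed reference of the same passage, with early and late measurements.

But these dishes are fixed when treatment stops. I don't know whether that later enlargement reflects a lasting change in diploids or a takeover by a few polyploid cells, and here I don't need to. Neither can happen after fixation. That leaves me with a routine job.

First, I will harvest all six dishes alike, use a fixation that preserves the reporter signal, and stain similar cell numbers under the same conditions.

Second, I will acquire DAPI on a linear scale, exclude debris, and remove doublets using pulse width and area. Two diploid cells stuck together could otherwise pass for one tetraploid.

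Third, I will locate the diploid G1 peak in each file and call its position 2C. An internal peak has shared the tube with the cells I am counting, so it absorbs small differences in staining between tubes.

Fourth, I will gate the events at twice that intensity and split them by reporter signal. Diploid G2/M cells and tetraploid G1 cells both sit at 4C, so I will count only those reporting G1.

Fifth, I will divide that count by all intact single cells in the file, and compare the three treated percentages with the three untreated ones, taking the dish as the replicate.

These cells are measured once and have no later passage to check. I will use each sample's own diploid G1 peak.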